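Dear colleague,

To count infectious Anaplasma, one lets the bacteria enter cultured cells and tallies the pockets that they grow in. Those pockets begin discharging within a day, so a late tally falls short unless a drug has held them shut.

Formulation chemists meet something similar when digesting oily drug preparations. The drug in the watery phase can crash within minutes and later climb back, possibly because its solubilisation is only briefly overwhelmed. Either way, waiting removes what one came to measure.

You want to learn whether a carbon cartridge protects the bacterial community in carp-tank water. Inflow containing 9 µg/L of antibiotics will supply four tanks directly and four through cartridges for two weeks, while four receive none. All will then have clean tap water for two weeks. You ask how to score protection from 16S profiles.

Your unprotected community is like the crash that mends itself, and water exchange probably removes the evidence much as discharge does. Scored at the end, every tank might look normal, and a useless cartridge could pass. Since washout is part of your design, change the timing instead of trying to halt the loss.

Water can shed its shift within a week of washout, although skin stays altered, while a reduced dose can take two weeks to show. Score on day 14 of dosing, comparing both dosed groups with that day's untreated tanks. Credit the cartridge only if unprotected water clearly diverges and filtered water diverges less. Label any later water by its own same-day comparison.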